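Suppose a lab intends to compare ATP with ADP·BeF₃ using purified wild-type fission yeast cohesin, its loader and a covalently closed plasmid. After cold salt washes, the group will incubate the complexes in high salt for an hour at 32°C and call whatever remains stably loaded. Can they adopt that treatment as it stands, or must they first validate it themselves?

Adopt it as it stands, keeping both the temperature and the duration. It separates the two states with these proteins and this analog, and the necessary controls fit within the experiment. The design follows from what makes up the signal.

1. After cold washing, retained signal can comprise background, gripping intermediate and stably loaded cohesin. Both complexes encircle DNA and survive those washes, so this reading cannot tell them apart.
2. A reaction without nucleotide supplies the background.
3. Sixty minutes at 32°C in high salt removes the intermediate and leaves ATP-loaded cohesin. What remains above background is therefore a qualitative measure of stable loading, though it does not locate the DNA.
4. Loss could also reflect harsh handling or material leaving the beads. Persistence of the ATP signal guards against that and shows that the buffer, reasonably 500 mM NaCl to begin with, is tolerated.
5. A matched hour on ice reveals whether time in salt suffices.

Skip a separate validation, and run immediate, warmed and iced portions of all three reactions.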